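An immunologist would naturally take dividing cells that bear the marker F4/80 to be macrophages. In the brown fat of mice kept in the cold, however, an expanding population of dendritic cells bears it too. These probably contribute most of the division, while macrophages get the credit.

Neuroscientists meet a similar problem with NG2, a marker for the precursors of cells that insulate nerve fibres. Microglia, the resident immune cells, can label for it when dividing, and irradiation spurs their division, swelling the apparent precursor response. In each case, the experiment itself increases a population that the marker was assumed to ignore.

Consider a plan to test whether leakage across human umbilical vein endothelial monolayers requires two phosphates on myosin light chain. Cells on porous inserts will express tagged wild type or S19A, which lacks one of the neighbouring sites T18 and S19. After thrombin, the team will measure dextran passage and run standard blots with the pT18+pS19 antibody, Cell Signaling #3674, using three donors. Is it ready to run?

Here the mutation does what cold and radiation do, favouring something normally uncommon: light chain phosphorylated only at T18. In pig aortic endothelium, the antibody detects this form of S19A on blots, giving bands for wild type and S19A but not T18A or the double mutant. Native lysates and immunofluorescence give little warning. Human cells may well behave alike, and a leaky S19A monolayer with a band could then be misread as linking leakage to double phosphorylation.

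The plan needs a validation round. Add T18A, T18A/S19A and a vector control, each with and without thrombin. Since these molecular forms overlap on standard gels, separate them on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2. Probe for total light chain and with #3674, checking that any S19A signal sits at one phosphate. Then include the double mutant in the leakage assay, because either single mutant may still support barrier disruption.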